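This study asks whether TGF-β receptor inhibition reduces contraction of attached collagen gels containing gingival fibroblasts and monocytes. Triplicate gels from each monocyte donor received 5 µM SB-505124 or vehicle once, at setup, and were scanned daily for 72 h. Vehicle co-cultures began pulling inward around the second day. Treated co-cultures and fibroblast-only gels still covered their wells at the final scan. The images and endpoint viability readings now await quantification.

**Rationale.** A single dose at setup is misleading when gels contract despite the drug and the pathway is then declared unnecessary. This can happen with JAK inhibition, which may fail at setup yet work a day later, so such negatives call for separate delayed additions. Here the treated gels remained spread through the endpoint. There is no failed inhibition to explain, and the ordinary comparison with vehicle answers the question.

**Procedure.**

1. Code the image files so that the person outlining the gels does not know their treatment. Apply the same scale and outlining rule throughout.
2. Exclude only gels with documented casting faults or handling damage, and list all exclusions by condition before decoding.
3. Measure each gel's uncontracted area on the first scan and its final area at 72 h. Express contraction as 100 × (uncontracted area − final area) / uncontracted area.
4. Average the triplicates for each donor and condition. The donor is the unit of analysis, because replicate gels share a cell preparation.
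5. Subtract each donor's vehicle mean from the corresponding inhibitor mean. Plot every pair, and report the mean difference with its 95% confidence interval and a paired t test.
6. Display the fibroblast-only values alongside these results to show the baseline without monocytes.
7. Compare viability between treated and vehicle co-cultures, since dead cells would also leave a gel spread.

**Interpretation.** Lower contraction with preserved viability will be reported as support for a contribution of TGF-β receptor signaling under these conditions. The claim will be limited to the concentration, schedule and cells used. It will not specify the hours during which the pathway acts or the cell type that responds to the drug. No further dosing groups are needed for the stated aim.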